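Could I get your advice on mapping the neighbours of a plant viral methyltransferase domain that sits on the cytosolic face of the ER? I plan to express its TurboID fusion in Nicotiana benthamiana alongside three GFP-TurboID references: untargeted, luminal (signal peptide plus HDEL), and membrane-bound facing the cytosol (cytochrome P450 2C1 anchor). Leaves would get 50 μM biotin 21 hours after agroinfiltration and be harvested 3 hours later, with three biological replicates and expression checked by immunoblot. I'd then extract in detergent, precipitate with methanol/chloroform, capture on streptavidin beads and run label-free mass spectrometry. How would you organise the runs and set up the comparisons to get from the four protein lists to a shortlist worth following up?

I'd process all twelve samples together, run them in randomised order within replicate blocks, and shortlist proteins enriched over all three references. Search the runs together, normalise the log intensities, require detection in all three viral-domain replicates, and use moderated tests, starting at twofold enrichment and 5% FDR. Inspect proteins absent from the controls separately, since imputation makes their ratios arbitrary.

Why all three? Untargeted GFP accounts for general cytosolic labelling, and the luminal construct flags ER contents. The P450 anchor shares your domain's surface, so it best separates specific neighbours from bystanders.

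Could labelling spread enough to blur those two ER references? The radius is roughly 10 nm, more than a bilayer's thickness, but biotinyl-AMP is charged and short-lived and doesn't readily cross membranes. Detergent extraction dilutes the enzyme and its substrates, and precipitation ends the reaction. Some membrane-spanning proteins will appear in both lists, but each reference reports its own side.

So I'd rank the survivors by enrichment over the P450 reference, using your immunoblots to confirm comparable expression, and follow up the top ten or so.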